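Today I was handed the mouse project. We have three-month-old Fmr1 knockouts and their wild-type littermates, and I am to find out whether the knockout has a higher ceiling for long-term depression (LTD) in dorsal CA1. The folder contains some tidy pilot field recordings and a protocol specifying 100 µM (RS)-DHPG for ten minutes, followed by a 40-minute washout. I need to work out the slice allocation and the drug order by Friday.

That 100 µM catches my eye, because we are after a ceiling. In adult rat dorsal CA1 it gives only about half-maximal LTD, with an EC50 near 120 µM. If mice are similar, a knockout that is merely more sensitive would appear to have more capacity. The rat evidence is thin and may not transfer, so I must find our own plateau.

I will allocate separate slices of each genotype to vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM, keeping slice position and cutting constant. Each 20 mL at 1 mM takes 3.7 mg, freshly dissolved in saline with the pH checked.

My measure will be the percentage fall in the gradient of EPSP slope against fibre volley amplitude. I will fit LTD = maximum × C^h / (EC50^h + C^h) against concentration C, leaving h free, then compare maxima and EC50 values in separate extra sum-of-squares F tests.

Before calling anything a ceiling, I want agreement between 1 and 3 mM, a tightly fitted plateau, stable volleys and blockade by combined mGlu1 and mGlu5 antagonists.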